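Plant microscopists tend to assume that a bright signal marks the right place. Yet when two interacting proteins carry complementary pieces of a fluorescent protein, exchanging the pieces can preserve the glow while losing it from mitochondria. A piece possibly masks the address signal on a very small partner.

Physiologists meet something similar when testing light-powered ion pumps in frog eggs. A tag placed straight onto the pump's tail can abolish its current, even if the tag is short. Whether it impedes pumping or transport to the membrane is unsettled.

Both show that a fusion can be made successfully and still lack one property of the original.

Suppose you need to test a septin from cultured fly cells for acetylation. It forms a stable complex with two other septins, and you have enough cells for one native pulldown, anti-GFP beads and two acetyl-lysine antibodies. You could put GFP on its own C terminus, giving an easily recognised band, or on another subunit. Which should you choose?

The first option alters the very molecule under examination. Its acetylation could vanish like the mitochondrial signal or the current, leaving a false negative. This is only a suspicion in flies. In yeast, however, the septin Shs1 loses much of its acetyl signal with C-terminal GFP, and apparently with a 3 kDa epitope. Unlike the leaf assay, a pulldown needs no label on the target, so choose the second option.

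1. Leave the target untagged. Tag a partner that recovers it well and migrates elsewhere, as Cdc11-GFP does for Shs1.
2. Silver-stain part of the eluate to check recovery and separation.
3. Confirm the target band by mass spectrometry.
4. Probe the remainder with both antibodies, and report the untagged band's signal relative to its amount.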